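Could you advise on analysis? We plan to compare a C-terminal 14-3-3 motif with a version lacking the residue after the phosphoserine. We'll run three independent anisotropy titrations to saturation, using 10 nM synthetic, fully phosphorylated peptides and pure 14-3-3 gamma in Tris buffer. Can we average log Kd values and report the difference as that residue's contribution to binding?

Crediting a deletion's whole effect to one function is risky if the assay also depends on another function of the same part. In cells, this residue helps the kinase too. Reduced phosphorylation then combines with an affinity loss of only about 3- to 23-fold to resemble a binding knockout, which is why cellular work needs its own phosphorylation measurement.

That confusion requires enzymes to set how much tail carries phosphate. Your wells contain neither kinase nor phosphatase, and both peptides start fully modified. A shift between the curves therefore reflects binding. Fit each titration, average the log Kd values, and report the mutant-to-parent ratio with its confidence interval, as you propose.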